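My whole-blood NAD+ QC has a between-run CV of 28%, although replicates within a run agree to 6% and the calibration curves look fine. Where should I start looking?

Start with how the QC is stored and thawed. Good replicates and curves suggest something shared within each run but changing between days, and NAD+ in whole blood is very vulnerable to that. Freezing lyses cells and exposes it to enzymes such as CD38, so a few extra minutes of thawing can matter.

Plot the existing results against date, QC age, operator and stock batch. A steady decline suggests storage loss, erratic values suggest thawing or extraction, and steps suggest a new calibrator or internal standard solution. A curve can look perfect with the wrong stock concentration, so compare old and fresh stocks, checking absorbance at 260 nm (extinction coefficient about 18,000 per molar per centimetre).

The quickest experiment is to extract aliquots in one run, quenching some while still frozen and others after 10 and 30 minutes on the bench. Also run frozen aliquots of a single extract over three days. If those agree, the trouble lies before injection. If they don't, look at calibration and matrix effects, particularly if you lack labelled NAD+.

The likely fix is single-use, premeasured aliquots at -80 °C, with cold extractant and labelled internal standard added before thawing. Keep extraction timing and acidity constant, since NADH can oxidise and inflate NAD+. If variation persists, quench blood at collection, and treat study samples the same way.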